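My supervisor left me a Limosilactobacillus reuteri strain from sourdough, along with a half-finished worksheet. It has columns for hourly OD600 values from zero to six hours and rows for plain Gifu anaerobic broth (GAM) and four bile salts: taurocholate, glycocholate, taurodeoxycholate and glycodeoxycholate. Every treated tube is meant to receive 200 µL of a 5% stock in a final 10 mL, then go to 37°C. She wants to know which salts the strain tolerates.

That works out to 0.1% throughout, and I need every tube to remain pipettable until the seventh reading. Glycodeoxycholate is the doubtful one, because at that strength it can turn a GAM culture solid as incubation proceeds. I could not trust those readings, whatever blank I subtracted.

I am changing that row to 100 µL, giving 0.05%. Should I halve taurodeoxycholate too, since both are deoxycholate conjugates? No, it stays usable at 0.1%, just like the two cholates.

Little has been established about this gelling, including when it begins. Tomorrow I will hold seeded and unseeded tubes of everything for the full six hours, tipping and pipetting each hourly. Anything viscous gets retested at a lower concentration.

Once that passes, I will divide each blank-corrected treated reading by the corrected plain-broth reading from the same hour and multiply by 100. I will label this relative turbidity, since only plate counts could confirm death. She may also ask which salt is harshest, so I will include all four at roughly 1 mM.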